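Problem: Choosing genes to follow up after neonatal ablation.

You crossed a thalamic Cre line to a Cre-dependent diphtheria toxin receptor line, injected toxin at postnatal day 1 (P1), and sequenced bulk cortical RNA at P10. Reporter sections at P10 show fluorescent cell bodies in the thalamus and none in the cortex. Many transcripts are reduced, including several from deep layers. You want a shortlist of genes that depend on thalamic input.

Before ranking genes, establish whether the toxin killed cortical cells, since losing a cell type also lowers its transcripts. The P10 sections cannot settle this. Recombination is permanent, but fluorescence can fade, and very little receptor is enough to kill.

1. Image the reporter at P1, including the cortical region you sequenced. Treat even faint cell bodies as possible targets.
2. Stain for dying cells and microglial accumulation daily from dosing to P10. Death can peak five or six days after injection and then vanish, although timing needs measuring for each line.
3. Count each layer in fixed-width strips. Calculate 100 × ablated count / control count, using toxin-treated Cre-negative littermates. Layers unlabeled at P1 serve as specificity controls.
4. Set aside genes enriched in depleted populations until you have measured their expression per surviving cell.

For the remaining candidates, electroporate the receptor into the thalamus alone and, separately, into the suspect cortical population, then give toxin. Shortlist genes that fall after the thalamic lesion but hold steady after the cortical one.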